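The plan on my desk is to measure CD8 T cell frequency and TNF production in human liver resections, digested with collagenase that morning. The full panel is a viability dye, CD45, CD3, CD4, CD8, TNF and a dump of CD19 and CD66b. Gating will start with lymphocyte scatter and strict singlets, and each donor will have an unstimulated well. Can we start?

An exclusion gate is being carried into a tissue, which makes me pause. A supposed lineage marker may turn up on other cells there, and they would vanish along with the intended ones.

In liver the candidate is CD14. Real CD8 T cells, including particularly good cytokine producers, can display it, so dumping it can lower both my readouts by a donor-dependent amount. Groups differ on how much, and anyone staining CD14 should keep it separate and check locally.

That loss requires a gate that rejects CD14, or something the same cells carry, such as HLA-DR or CD36. This panel has none. Its dump removes B cells and granulocytes, and a T cell will pass whether it bears CD14 or not. We can start unchanged, removing monocytes by scatter and CD3 and reporting total CD8 frequency and TNF.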